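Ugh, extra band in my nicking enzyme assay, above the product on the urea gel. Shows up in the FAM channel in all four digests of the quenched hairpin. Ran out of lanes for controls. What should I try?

My best bet is uncut hairpin, even if the band is bright. Urea opens the stem, and BHQ1, if that is your quencher, can lose most of its quenching during the run, probably through chemical modification. Leftover substrate then shows in the FAM channel above the product.

Run one small gel with untreated hairpin, a no-enzyme incubation, an existing digest, the same digest thoroughly denatured, and a fresh digest with about five times the enzyme. Keep the enzyme stock below a tenth of the reaction volume.

If the band matches untreated hairpin and fades with more enzyme, digestion was incomplete, so use more enzyme or time. If it matches but won't fade, heat the hairpin to 95 °C and snap-cool it dilute before digesting. A small remainder may be defective oligo, which gel purification can reduce.

If harsher denaturation removes it, the nicked pieces were staying paired. Load in at least three volumes of formamide with EDTA, heat at 95 °C for five minutes, and pre-run the gel to about 50 °C.

If it sits between substrate and product and needs enzyme to appear, suspect a second nick. Check for a similar recognition site and try less enzyme for less time. If that intermediate band is also in untreated hairpin, it is an oligo impurity, so repurify or reorder.

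Some quenching may remain, so calculate percent cleavage as 100 × product / (product + f × uncut). Measure f on your own gel as the signal from fully cut hairpin divided by that from an equal amount of uncut. A factor taken from solution readings or FRET distances can greatly underestimate cleavage.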